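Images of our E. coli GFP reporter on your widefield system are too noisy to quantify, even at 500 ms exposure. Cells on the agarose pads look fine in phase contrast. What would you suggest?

My best bet is that a weak GFP signal is sitting on high background from the medium. LB fluoresces strongly in the GFP channel, and longer exposures collect that too. Wash the cells and mount them on thin 1.5% agarose pads made in PBS, or in M9 with a carbon source if they need to grow.

Next, check light collection. Use the highest NA oil objective, a number 1.5 coverslip and the GFP filter set, with all light going to the camera and any unnecessary neutral density filters or analyzer removed. Try 2 by 2 binning and raise the excitation, keeping 200 to 500 ms. Focus in phase and image fresh fields to avoid bleaching.

To separate the causes, image your reporter, its nonfluorescent parent and a known bright GFP strain at identical settings. If cell-free pad is much brighter than a shutter-closed frame, background is the problem. If the bright strain looks poor on a clean pad, we should check the light path. If only your reporter resembles the parent, expression is limiting, so try well-aerated cultures, a stronger ribosome binding site, a brighter GFP or a plasmid version.

For quantification, segment on phase, average the raw GFP intensity within each cell, and subtract local background and the parent's mean. Grainy images often give perfectly usable numbers this way.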